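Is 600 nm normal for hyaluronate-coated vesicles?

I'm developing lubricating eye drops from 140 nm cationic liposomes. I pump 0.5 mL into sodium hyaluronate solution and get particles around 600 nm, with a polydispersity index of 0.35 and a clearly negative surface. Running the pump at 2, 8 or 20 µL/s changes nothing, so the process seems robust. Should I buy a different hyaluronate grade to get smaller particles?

Best answer: Try a much faster addition before ordering anything. Your three settings may simply produce the same aggregates, most likely because hyaluronate-covered vesicles have time to attach to bare, positive ones entering afterward. Pipette the entire 0.5 mL, in two seconds or less, into excess polymer spinning at around 1000 rpm. Make several batches alongside pumped controls and look for a drop in both diameter and polydispersity. If they're still clumpy, bracket your hyaluronate concentration above and below. Sparse coverage makes vesicles stick, although a richer solution isn't automatically better.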